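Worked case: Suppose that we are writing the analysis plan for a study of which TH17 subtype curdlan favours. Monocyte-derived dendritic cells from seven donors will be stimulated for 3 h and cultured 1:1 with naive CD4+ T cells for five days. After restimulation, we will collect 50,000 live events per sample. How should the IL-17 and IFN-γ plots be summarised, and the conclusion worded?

Begin with what the plots can represent. This design tests an evolving source of signals at one early age. Because differentiating cells are strongly shaped by what they meet first, even a late readout can record a passing state of that source.

At 3 h, these dendritic cells have yet to activate TGF-β, which probably explains why some 75% of the resulting IL-17+ cells express IFN-γ. After 48 h of priming, expect nearer 20%. The sentence "curdlan favours co-producers" would thus fit our plots and still mislead.

No summary statistic can reveal that priming time reverses the phenotype unless the design varies it. Add donor-matched 48 h and unstimulated arms, and a 3 h arm supplied with 20 ng/ml active TGF-β1, which should lose most of its co-production if the delay is responsible. For each, tabulate total IL-17+ frequency and double positives divided by all IL-17+ cells. If only the original arm is affordable, restrict the conclusion to dendritic cells primed for 3 h, and state that co-culture may have begun before TGF-β was activated.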